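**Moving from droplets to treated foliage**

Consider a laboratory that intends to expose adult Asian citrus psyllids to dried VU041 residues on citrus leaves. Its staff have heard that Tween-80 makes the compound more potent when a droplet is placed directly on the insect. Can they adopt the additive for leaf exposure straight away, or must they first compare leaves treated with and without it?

They can adopt it straight away. For VU041 against these adults, the benefit is established on leaves too, where 0.01% Tween-80 raises potency more than a hundredfold. A residue without surfactant can appear inactive even at much heavier doses. A preliminary comparison is called for when the compound or insect changes, and here neither does.

Dilute a DMSO stock into water containing 0.01% Tween-80, holding DMSO at 0.1% in all preparations. Apply 10 ng of compound per square centimeter, dry the leaves for 24 hours at 25 °C, and confine the adults on them. Control leaves receive the same water, DMSO and Tween-80, and should give less than 10% mortality. Corrected mortality is (T − C)/(1 − C), where T and C are the fractions dead on treated and control leaves.

Record intoxication separately from death at 24, 48 and 72 hours. Even with surfactant, it takes roughly two days for half the insects to become moribund or die, so first-day deaths understate activity. The laboratory should include Tween-80 on every leaf from the outset and name the vehicle in its results.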